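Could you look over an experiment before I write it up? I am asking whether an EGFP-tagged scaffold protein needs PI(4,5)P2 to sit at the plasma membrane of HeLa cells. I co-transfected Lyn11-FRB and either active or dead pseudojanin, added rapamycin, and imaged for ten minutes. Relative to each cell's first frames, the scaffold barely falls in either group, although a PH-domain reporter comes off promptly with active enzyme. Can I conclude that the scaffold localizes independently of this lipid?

First find out where your scaffold sits in cells without Lyn11-FRB. The anchor can itself reduce a peripheral protein's membrane localization. Your dead-enzyme cells contain it too, and dividing by the first frames turns any reduced baseline into 100%. You could be watching a small, tightly bound remainder, even though the reporter responds well.

1. Without rapamycin, image the scaffold alone, with the anchor, and with the complete system. Add a separate well of free EGFP. Match expression, total DNA and time after transfection. Give lipid reporters their own wells, since they can also displace the scaffold.

2. Calculate L = 100 × M/(M + C) from mean membrane and cytosolic intensities. Compare these values without baseline normalization, and inspect any clusters the scaffold normally forms. This comparison matters most.

3. Use free EGFP as the floor. Complete release leaves a normalized signal of 100 × L(EGFP)/L(baseline). If your floor were 16 and your baseline 20, losing everything would still read 80%.

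4. If the anchor lowers L, try less anchor or another tether. Neither is guaranteed, so confirm that localization recovers and rapamycin still releases the reporter.

5. Check your negative result without the anchor. Co-express the scaffold with constitutively active 5-phosphatase IV for roughly 14 hours, alongside inactive enzyme and scaffold alone. Verify that a PI(4,5)P2 reporter leaves the membrane while a phosphatidylserine reporter stays.

Loss only with active enzyme supports lipid dependence, whether through recruitment, assembly or indirect effects of long depletion. To establish direct binding, test PI(4,5)P2 vesicles with and without phosphatidylserine, which can strengthen binding.

Evidence for anchor interference is thin, and its mechanism and frequency are unknown. Oligomerization or membrane insertion could also explain your traces. If L is unchanged by the anchor and well above the floor, your experiment stands as a test of retention over minutes.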